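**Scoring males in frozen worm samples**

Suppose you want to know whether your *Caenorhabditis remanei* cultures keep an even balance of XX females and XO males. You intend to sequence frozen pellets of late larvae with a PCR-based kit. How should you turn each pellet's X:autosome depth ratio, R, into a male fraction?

The standard conversion, 2(1 − R), counts every missing X read as evidence of males. Yet entirely female *Strongyloides ratti* larvae average about 0.7 in PCR-amplified Illumina libraries. Only one dataset supports that number, labs get differing results, and it may not carry over to your species.

Put hand-picked females of the same stage through your kit and measure their ratio, b. If b is about 1, use the standard conversion. If it is lower, try 2(1 − R/b), which assumes that both sexes share the bias and yield equal DNA per worm.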